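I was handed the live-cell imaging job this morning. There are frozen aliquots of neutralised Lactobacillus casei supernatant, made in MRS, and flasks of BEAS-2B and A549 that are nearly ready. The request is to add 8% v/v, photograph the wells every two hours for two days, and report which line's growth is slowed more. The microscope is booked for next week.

What will 8% MRS do by itself? Around 3% can take away half the MTT signal of BEAS-2B in one day, although H69 cholangiocytes need some ten times more. With that spread, I can't assume anything for A549, and two days will probably be harsher. I could add 8% broth wells, but if those cells collapse too, I'll have no room to see a bacterial effect.

So I need a pilot this week. I'll put pH-matched sterile broth on both lines, starting at 4% and halving down to 0.0625%, with the real medium, density and 48-hour exposure. The guide figures are tentative, and confluence isn't MTT, so I'll read it by imaging.

I'll express background-corrected cell coverage as a percentage of untreated coverage and find the highest dose leaving both lines near 90% or better. I shouldn't be surprised by a fraction of 1%. Within that range, I'll divide supernatant values by matched broth values and compare the lines, plotting the separate curves too. The 8% wells can stay as a reference.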